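Take the calcium away from citrin, a transporter, in negatively charged vesicles in low-salt buffer, and uptake stops. Is it calcium-regulated? No, because magnesium does just as well, probably by stabilising the membrane. Removing calcium removed the divalent ions as a class.

Whenever you compare something with nothing, it collects the credit for what any similar substance would do.

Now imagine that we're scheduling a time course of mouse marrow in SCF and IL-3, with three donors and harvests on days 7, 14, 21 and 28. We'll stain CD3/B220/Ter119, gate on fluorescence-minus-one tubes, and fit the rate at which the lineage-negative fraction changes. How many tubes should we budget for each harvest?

Before counting, look at that control. It is our calcium-free buffer: it has no lineage antibodies, so it can't tell us what any antibody would do. Mast cells, it happens, bind antibodies nonspecifically, and they go from possibly absent to dominant over these four weeks. Ever more dim cells will cross your boundary, and you'll fit a decline that is partly or wholly false.

Our magnesium is an irrelevant antibody matched for isotype, fluorochrome and concentration. So budget four tubes per culture, twelve per harvest. Three get heparin with Fc block to suppress the binding: the full stain, the fluorescence-minus-one, and the complete panel with isotypes replacing the lineage antibodies. The fourth repeats the isotypes without heparin, to show what it removed. At every harvest, set the boundary on the heparin-treated isotype tube.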